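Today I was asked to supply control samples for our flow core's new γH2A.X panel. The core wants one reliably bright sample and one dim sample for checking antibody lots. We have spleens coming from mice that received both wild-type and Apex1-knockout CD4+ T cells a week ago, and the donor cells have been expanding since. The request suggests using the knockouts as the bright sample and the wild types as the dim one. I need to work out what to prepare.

What would actually generate signal in these cells? The antibody detects signaling at breaks and stressed forks, and normal proliferating T cells have plenty. Apex1 makes the cut at an abasic site. Without it, I expect uncut lesions, fewer divisions, more apoptosis and weaker staining. The suggested labels are probably reversed, and we could end up rejecting good antibody.

I will use wild-type cells activated for two days as the bright control and naive cells as the dim one. That should give a severalfold separation.

Before offering the knockouts for anything, I will calculate their intensity relative to wild type in each spleen, expecting a fraction below one. I will also match division and DNA-content gates to see whether cycling explains it. If the core wants proof of damage, I need an aldehyde-reactive probe assay on sorted cells, with cleaved caspase-3 and annexin V for death.

I am extrapolating from modest lymph node evidence, and labs do not all agree. I will stain nodes alongside the spleens to check.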